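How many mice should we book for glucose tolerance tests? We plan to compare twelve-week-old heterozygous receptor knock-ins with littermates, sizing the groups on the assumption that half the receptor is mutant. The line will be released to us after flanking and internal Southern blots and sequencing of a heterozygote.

Your calculation inherits a premise that none of those checks challenges, and tests sharing a premise pass together even when it is false. A dye-analysis network trained on synthetic mixtures can likewise ace synthetic tests and misread real samples.

Your checks assume that all normal sequence comes from the untargeted chromosome. A tandem duplication longer than the blotted fragments can retain a normal copy beside the mutant, yet give correct bands and a mixed peak. Your effect could then be smaller than planned, and the groups too small.

Establish replacement before booking. Use digital PCR on carrier and wild-type DNA. Two copies, at 1:1 normal to mutant, support your genotype. With three at 2:1, map the allele and measure its protein output before choosing any group size.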